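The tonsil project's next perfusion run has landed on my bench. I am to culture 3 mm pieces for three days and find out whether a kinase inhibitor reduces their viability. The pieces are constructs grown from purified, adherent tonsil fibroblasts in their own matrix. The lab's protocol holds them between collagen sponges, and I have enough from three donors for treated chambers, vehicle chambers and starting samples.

The word tonsil makes me pause over the mount. Intact tonsil and lymph node are packed with loosely held lymphocytes, which wash out through collagen sponges, and viability drops too. For those tissues I would use 0.5% agarose, even in a CAR T experiment, since a few circulating cells still get in and deplete B cells in about two days.

These pieces, however, consist of purified fibroblasts attached to matrix. They have no lymphocyte population to lose, and I have no grounds for thinking that agarose would suit them better. I will use the sponges as written.

1. I will set aside starting pieces from each donor and measure their cell number and viability.
2. For each chamber, I will lay four pieces between medium-soaked collagen sponges and secure the sandwich between the adaptors.
3. I will add 10 mL of medium and run our normal program, which alternates 3 mL infusions and withdrawals at 1 mL/min with a five-second wait between them.
4. After a day of settling, one chamber per donor will receive inhibitor, and its partner will receive the same concentration of solvent alone.
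5. On day three, I will digest two pieces from each chamber for Annexin V/DAPI staining. Digestion can itself damage cells, so its timing must be identical throughout.
6. I will section the remaining pair to see whether any death is spread evenly or confined to the center. Dead centers in the vehicle group would suggest poor oxygen or nutrient supply.
7. I will divide treated viability by vehicle viability within each donor, and compare vehicle with the starting sample to see what culture alone costs.

I will report all three donor ratios with the recovered cell counts, since a percentage can miss cells that have already disintegrated. The existing protocol fits this material, so I can book the pump.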